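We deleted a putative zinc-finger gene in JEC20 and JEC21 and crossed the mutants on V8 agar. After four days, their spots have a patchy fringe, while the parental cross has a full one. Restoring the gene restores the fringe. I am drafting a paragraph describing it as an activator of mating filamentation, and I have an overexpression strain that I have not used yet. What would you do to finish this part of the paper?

That paragraph risks calling a repressor an activator. Derepressed crosses can produce filaments within about 8 hours, then fall behind wild type at the spot margin. Your complementation assigns the phenotype to the gene but cannot settle its direction.

Make onset and sparse interior growth your deciding evidence. Prepare equal-partner mixtures of the parental, deletion, restored and overexpression strains at matching counts. Pilot dilutions until interior cells are separated and the parental cross still filaments. Spread each by tilting it down a slide bearing a thin V8 film, and keep it humid at 26°C under common lighting. Include unmixed parents.

Inspect at 8–9 hours, or earlier if wild type is already under way, and again at 18 and 44. Compare filaments per cell in central fields of similar density. If the deletion leads and has more, write "repressor". If it lags and has fewer, "activator" is supported.

Other groups have had mixed results, so verify this in your strains. Run spots in parallel, and check that overexpression does the opposite and that pheromone RNA agrees, sampling every 3 hours from mixing through 12, then at 24.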